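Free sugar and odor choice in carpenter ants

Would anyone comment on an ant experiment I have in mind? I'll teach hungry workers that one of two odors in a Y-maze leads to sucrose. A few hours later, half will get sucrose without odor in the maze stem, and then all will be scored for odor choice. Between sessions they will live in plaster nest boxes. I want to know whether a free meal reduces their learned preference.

Best answer: Offer that meal in more than one place. In hungry Canton-S fruit flies, sucrose alone reduces and sometimes abolishes learned odor approach when eaten in a housing-type agar vial, yet leaves it intact when eaten in T-maze tubes. That isn't established for ants, but if they are similar, feeding only in the stem could give you a misleading negative.

Divide trained ants among four treatments: sucrose or an empty feeder in the maze, and sucrose or an empty feeder in a clean nest box. Match timing and handling, and add no scent, since a novel odor blocks the effect in the flies. Confirm that both unfed groups remember, then compare fed with unfed ants within each place. Include ants fed before training to help assess simple fullness.

Follow-up: Does anyone know why a fly cares where it eats?

Reply: The responsible feature of the vial hasn't been pinned down. A change from the training setting doesn't explain it, because vials also work for vial-trained flies. Run both locations, and continue with whichever shows a drop.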